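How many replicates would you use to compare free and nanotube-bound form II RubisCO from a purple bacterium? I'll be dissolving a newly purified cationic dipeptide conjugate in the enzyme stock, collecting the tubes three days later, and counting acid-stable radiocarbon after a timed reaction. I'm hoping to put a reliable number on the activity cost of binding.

Your counts will come from enzyme that is still working after both binding and exposure to fresh peptide solution. For some cationic dipeptide conjugates, that unassembled solution inhibits bacterial RubisCO, though the isolated nanotubes scarcely seem to. You risk low, batch-dependent counts that overstate the cost of binding, and replication cannot remove that bias. Change the order instead. Let peptide assemble alone for 64–72 hours, pellet it (418,000 g, one hour, 4 °C), and replace the supernatant with fresh buffer. Then add enzyme to three independently prepared scaffolds.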